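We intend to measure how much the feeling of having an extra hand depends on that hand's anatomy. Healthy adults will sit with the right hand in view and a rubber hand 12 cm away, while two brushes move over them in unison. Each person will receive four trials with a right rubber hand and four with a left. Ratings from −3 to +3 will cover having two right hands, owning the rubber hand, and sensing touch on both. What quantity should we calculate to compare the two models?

Calculate each person's change in ownership, make it the primary outcome, and keep touch out of it. The reason follows from how the ratings behave.

First, average each item over trials within each condition. Let O be a person's ownership rating with the right model minus that with the left, using the mean of the two ownership items. Let T be the corresponding difference for touch.

Second, consider what to expect. A left model reduces ownership, so O has a positive mean, m. Touch ratings remain high with either model, for reasons that are unsettled, so approximate the mean of T as zero. Individual values of T still scatter.

Third, see what pooling does. A score weighting ownership and touch equally has the difference C = (O + T)/2, whose mean is m/2. If O and T have standard deviations a and b and correlation r, the standard deviation of C is √(a² + b² + 2rab)/2.

Fourth, divide each mean by its standard deviation to obtain the effect that governs a paired test:

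For ownership, dz = m/a.

For the pooled score, dz = m/√(a² + b² + 2rab).

Touch has added nothing to the numerator while bringing its scatter into the denominator. Purely for illustration, set a = b and r = 0. The effect then shrinks by a factor of √2, and you need about twice as many people. The actual loss depends on the spreads and their correlation.

Fifth, size the experiment for O. A rough planning value of dz = 0.6 calls for about 25 participants at 80% power. Counterbalance the trials and keep both models at the same adjacent position.

Finally, report T separately and compute t = mean(O)/(SD(O)/√n), with n − 1 degrees of freedom. If O is reliably positive, conclude that ownership depends on the model's side, even when touch is rated highly throughout.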